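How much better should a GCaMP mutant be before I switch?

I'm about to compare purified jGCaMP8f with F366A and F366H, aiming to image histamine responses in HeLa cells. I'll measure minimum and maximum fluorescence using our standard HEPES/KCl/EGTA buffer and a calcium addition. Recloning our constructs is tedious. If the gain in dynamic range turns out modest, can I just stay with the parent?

Don't decide from that buffer, because a modest gain there can be a large one with magnesium present. Adding 2 mM magnesium lifts the parent's calcium-free baseline enough to erase around three quarters of its range. Both of your mutants hold up much better, and your cells will contain magnesium.

Make up 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ at pH 7.5. Read each protein at 0.5 μM and 20°C, saturate with CaCl₂ at constant pH, and shortlist by maximum divided by minimum. Look at the maximum itself as well, since F366H is under half as bright as jGCaMP8f.

No purified cutoff guarantees a gain in HeLa. F366H's advantage is severalfold in HEK293T but smaller and stimulus-dependent in HUVEC. Whether it comes from magnesium sensitivity, calcium affinity, resting activation or pH sensitivity remains an open question.

Before recloning everything, transfect the finalists, the parent and an established sensor such as GCaMP6f. Try histamine and 2–10 μM ionomycin, and use whichever reports your histamine response best.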